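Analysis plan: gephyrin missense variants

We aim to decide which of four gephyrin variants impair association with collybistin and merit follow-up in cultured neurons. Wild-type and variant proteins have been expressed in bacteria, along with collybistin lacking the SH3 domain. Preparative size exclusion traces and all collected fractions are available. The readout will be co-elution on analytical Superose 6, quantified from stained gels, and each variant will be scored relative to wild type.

Variants will be compared only within matched gephyrin pools and lipid conditions. Using just the clean trimer peak in plain buffer would leave even wild type without a complex, despite the SH3 deletion. Pooling inconsistently could make a purification difference look like a binding defect.

For every construct, we will keep trimers (apparently 315 kDa) apart from higher oligomers (near 1.2 MDa) and record their proportions. Each pool will be tested with and without Folch fraction I lipids dissolved in 1% dodecyl maltoside. Proteins and lipid, at about 17 µM each, will spend 30 minutes on ice before centrifugation and injection. Running buffer for micelle samples will contain 0.01% detergent.

The score will be collybistin's void band intensity divided by its summed intensity across the void, free gephyrin and free collybistin fractions. Single proteins with identical micelles will define background.

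Scoring will proceed only if wild type assembles as higher oligomers or as trimers with lipid, with the most expected from higher oligomers plus lipid. This pattern rests on limited evidence, so we will confirm it in independent preparations.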